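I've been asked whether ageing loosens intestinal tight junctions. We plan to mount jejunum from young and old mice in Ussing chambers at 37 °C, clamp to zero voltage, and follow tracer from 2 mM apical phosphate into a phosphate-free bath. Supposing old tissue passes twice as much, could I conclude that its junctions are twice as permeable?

I would be crediting one route with everything that arrives. Whenever other sources feed a total, the named source looks too large. DNA yield from freshly harvested Eimeria parasites misleads this way, probably because host and bacterial DNA survives cleaning.

My second source is transport through cells. The carrier NaPi-IIb is scarce here and saturated, but a saturated carrier is still working flat out, and at 2 mM jejunal flux favours absorption. I would overestimate permeability, and might blame junctions for a change in carriers.

So I can't call this flux paracellular until I've reversed both gradient and tracer in matched tissue at each age. If the directions agree, the passive reading is supported. If absorption is larger, I'll treat the excess as active and compare ages using reverse flux divided by concentration.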